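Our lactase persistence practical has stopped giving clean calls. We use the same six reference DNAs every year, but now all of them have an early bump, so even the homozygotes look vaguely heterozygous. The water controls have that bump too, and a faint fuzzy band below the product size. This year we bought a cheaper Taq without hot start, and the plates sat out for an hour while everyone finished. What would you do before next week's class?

I would go back to a hot-start enzyme, because this is almost certainly primer-dimer. Ordinary Taq is active at room temperature, so it had an hour to extend primers on each other. Those short products then amplified in every well, giving the early bump and the fuzzy little band. Their presence in the water means your reference DNAs are unlikely to be at fault.

Order last year's enzyme or mix now, and meanwhile do one small trial with a heterozygote, both homozygotes and water, in duplicate. Compare the cheap Taq left out for an hour with the same mix assembled on ice and cycled immediately, adding a hot-start set left out for an hour if you can borrow some. If the bump shrinks or disappears in the latter two, you have your explanation.

If you must use up the cheap Taq, have students pipette into plates on ice, then add the enzyme-containing master mix yourself once everyone has finished. Start the run immediately, with the block preheated if the instrument allows. Rehearse with the real class timings, since a quick setup by one person will flatter the method.

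Should the bump persist, lower the primers to about 200 nM each, try annealing 2 to 4 degrees higher and stop at about 35 cycles, provided the samples still reach plateau. Check the new buffer's magnesium against the old recipe too, because excess encourages dimers. Contamination only becomes the suspect if the water gives a product of the proper size and melting temperature, in which case replace the water and primer dilutions.

Run all six references under the final conditions before class, as a different buffer can shift the melting temperatures, and keep last year's data files ready as a fallback. Save this year's curves as well, since they make an excellent lesson in why we run water controls.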